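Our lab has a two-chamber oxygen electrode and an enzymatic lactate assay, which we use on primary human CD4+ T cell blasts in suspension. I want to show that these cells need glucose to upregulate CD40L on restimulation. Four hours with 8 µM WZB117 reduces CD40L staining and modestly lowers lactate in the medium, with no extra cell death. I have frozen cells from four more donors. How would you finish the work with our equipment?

Measure what the drug does to oxygen consumption before any glucose enters the chamber. A fall under those conditions cannot come from blocked glucose import. In activated human CD4+ cells, WZB117 can slow respiration at just 1 µM, although glycolysis persists to some degree until about 100 µM. Survival at 8 µM therefore does not tell you why CD40L fell.

1. Suspend washed cells in glucose-free medium containing glutamine, and record baseline oxygen consumption in both chambers.
2. Add vehicle to one and drug to the other, then record for about 25 minutes, keeping both well oxygenated. Cover 1, 5, 12.5, 25, 50 and 100 µM in separate runs, cleaning thoroughly between them.
3. Add glucose to 1 g/L and take timed lactate samples. Then add 2-deoxyglucose to 4.5 g/L to confirm that lactate production is glycolytic. Compare chambers at matching times, since glucose itself lowers respiration.
4. Calculate glycolytic inhibition as 1 − (glucose-induced rise in lactate production rate with drug)/(the rise with vehicle).
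5. Divide each chamber's oxygen consumption just before glucose by its baseline. The drug ratio divided by the vehicle ratio is the retained respiration.
6. Accept only a concentration that strongly inhibits glycolysis while respiration and viability remain within vehicle variation across donors. Recheck it over four hours in your restimulation medium, because serum and glucose may shift potency.
7. Expect that every concentration may fail. If so, describe WZB117 as inhibiting both pathways, and test CD40L with glucose withdrawal and add-back or galactose substitution. Put any replacement drug through the same screen.
8. Dose a respiratory inhibitor to match the oxygen consumption drop at 8 µM, and see whether CD40L falls similarly.

The thresholds above rest on limited evidence from brief, serum-free assays, and direct action on mitochondria is unproven. Labs do not all see the same pattern, so let your own traces decide.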